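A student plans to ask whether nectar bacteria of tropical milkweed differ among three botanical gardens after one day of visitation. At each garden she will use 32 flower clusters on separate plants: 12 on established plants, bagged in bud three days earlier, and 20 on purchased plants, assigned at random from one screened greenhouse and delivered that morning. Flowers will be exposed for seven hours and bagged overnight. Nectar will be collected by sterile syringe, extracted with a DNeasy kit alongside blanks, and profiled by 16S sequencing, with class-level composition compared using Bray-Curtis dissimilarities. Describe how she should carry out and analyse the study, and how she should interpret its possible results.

She should run the study as planned and test for a garden effect across all 96 clusters, treating each plant as one replicate and including plant origin in the model. A significant effect would indicate that nectar bacterial composition differs among these gardens after the day's exposure.

Greenhouse and established plants may well carry different microbes. For that to create a false garden difference, however, the gardens would need different proportions of the two types. Each has 12 established and 20 purchased plants, with the latter randomly assigned from one source. A general effect of origin therefore contributes equally everywhere, and the origin term accounts for the variation it adds.

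In the field, she should use flowers of similar age, expose them over the same hours in comparable weather, and record visitors. She should use a fresh syringe for each cluster and mix gardens across extraction and sequencing batches. After checking the blanks for contaminants, she should remove chloroplast and mitochondrial reads, exclude samples with too few reads, and calculate Bray-Curtis dissimilarities from class-level relative abundances.

She can display these by ordination and run PERMANOVA with garden, origin and their interaction, reporting effect sizes as well as P values. A dispersion test will help distinguish shifts in composition from differences in variability.

A garden effect shared by both plant types would be strong evidence that location shapes the community, because the purchased plants started from a common pool. Visitors would be a plausible cause, although airborne arrivals and microclimate could contribute. A difference confined to established plants would point towards their longer local history or plant characteristics. No garden effect would mean that she detected no class-level difference after one day, which still allows differences among genera or species. Her conclusions will apply to these three gardens at the time sampled.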